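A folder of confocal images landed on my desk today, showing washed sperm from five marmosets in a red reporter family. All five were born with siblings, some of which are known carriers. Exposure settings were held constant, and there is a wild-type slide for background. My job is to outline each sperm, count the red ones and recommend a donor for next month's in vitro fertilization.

A quick league table of red sperm could recommend a donor who has no transgene to give. These males shared blood stem cells with their siblings before birth, and a non-carrier in that position can have fluorescent sperm. Support for this is thin and the mechanism is unsettled, but a microscope detects protein just as a cytometer does. Better outlines won't tell me what DNA is inside, and a modest brightening of every cell could push many over my threshold.

So I need two PCR results per male before I name anyone. One will come from sperm DNA, run with known positive and negative material. The other will come from skin fibroblasts that have been frozen, thawed and grown for at least five further days to lose blood-derived cells, with a host gene confirming amplification. I'll verify that treatment by checking for absence of SRY in a culture from a female born with a brother.

I'll shortlist only males positive in both, and have doubtful cases repeated on purified sperm. A male negative in both is out, however red his slide.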